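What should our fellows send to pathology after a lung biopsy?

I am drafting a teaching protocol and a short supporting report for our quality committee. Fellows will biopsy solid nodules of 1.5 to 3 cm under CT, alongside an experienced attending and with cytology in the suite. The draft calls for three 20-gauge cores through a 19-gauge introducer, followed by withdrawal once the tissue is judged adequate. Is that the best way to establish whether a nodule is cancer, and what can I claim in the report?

Best answer: Add one step before withdrawal. In every stable patient, have the fellow aspirate after coring and place part of the material in 10% formalin for a cell block. A 10 mL syringe on the introducer does the job without another needle. Your current stopping rule loses cancers, including some whose cores are adequate and read as benign.

You can safely write: "In mostly solid lesions, cores miss approximately 10% of cancers and a cell block alone approximately 30%. Because they fail partly in different patients, accepting malignancy in either reduces misses to approximately 5%." You can add that the aspirate most likely supplies tumor cells when cores are sparse or miss their mark.

It would go too far to write that suction reaches cells a cutting needle cannot, or that it beats a fourth core. Nor should you promise the same gain in ground-glass nodules, although the block is a cheap precaution there.

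Teach cores plus a block as the routine, and require further investigation of any suspicious nodule when both are negative.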